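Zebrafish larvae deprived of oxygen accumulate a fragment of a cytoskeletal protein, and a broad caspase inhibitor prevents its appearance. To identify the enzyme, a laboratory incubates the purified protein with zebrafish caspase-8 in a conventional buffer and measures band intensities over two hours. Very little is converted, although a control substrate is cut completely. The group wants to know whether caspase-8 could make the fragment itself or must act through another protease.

Measure cleavage across the pH range that the oxygen-deprived cells reach before calling it indirect. The reason follows from how a band forms.

With substrate S well below Km and active enzyme concentration E, dS/dt = −(kcat/Km) × E × S. Integrating over time t gives the fraction cleaved, f = 1 − exp[−(kcat/Km) × E × t]. Hence kcat/Km = −ln(1 − f)/(E × t).

Both proteins carry ionizable groups, so this constant belongs to one pair at one pH. Changing dose or time merely remeasures it, and a control substrate measures a different constant. Oxygen deprivation, meanwhile, can lower cellular pH.

Therefore, incubate 2 µM substrate with and without 100 nM enzyme at pH 7.4, 7.0 and 6.5, sampling at 0, 30 and 120 minutes. Verify the product with an inhibitor and a site mutant, use the constant matching measured intracellular pH, and deplete candidate proteases individually.

Mammalian caspase-8 illustrates the stakes: its weak cutting of gasdermin E at Asp270, the caspase-3 site, improves markedly at pH 6.5, apparently bypassing caspase-3 in acidified cells. That evidence is narrow and cannot predict the fish result.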